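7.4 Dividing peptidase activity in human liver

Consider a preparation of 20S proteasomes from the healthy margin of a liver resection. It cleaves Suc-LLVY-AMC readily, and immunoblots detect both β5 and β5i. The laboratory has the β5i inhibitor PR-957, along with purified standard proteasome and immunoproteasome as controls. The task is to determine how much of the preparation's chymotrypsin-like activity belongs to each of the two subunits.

The dose must be calibrated on the least sensitive β5i subtype. Liver contains single intermediates (β1–β2–β5i), which need more PR-957 than double intermediates (β1i–β2–β5i) or immunoproteasomes. A dose just sufficient for immunoproteasome leaves them partly active, and that activity is wrongly credited to β5.

Add both intermediates to the controls. The single intermediate can be purified from standard-proteasome cells strongly overexpressing β5i, with complete replacement of β5 confirmed by immunoblot. Titrate all four references and the sample from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Select the dose that fully blocks the single intermediate while sparing standard proteasome or, failing that, the dose that separates them most.

With I = 1 − treated rate/vehicle rate, and assuming additive activities, the β5i share is

f = (I_sample − I_standard)/(I_reference − I_standard).

The immunoproteasome reference gives the lower estimate, and the single intermediate gives the upper one. This procedure has not been validated in tissue, so confirm the sensitivity difference in your curves and test whether β5i immunodepletion reduces the resistant activity.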